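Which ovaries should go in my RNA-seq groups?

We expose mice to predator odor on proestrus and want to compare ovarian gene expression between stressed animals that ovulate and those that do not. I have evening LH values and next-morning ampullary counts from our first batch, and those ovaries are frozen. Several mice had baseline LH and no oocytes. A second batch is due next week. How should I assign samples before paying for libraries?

The usual choice is to label mice with flat LH and empty ampullae anovulatory, but that can include early ovulators whose oocytes have already moved on. You would be putting luteinizing ovaries into your nonovulating group.

Next week, collect both oviducts intact 16 to 17 hours after the expected peak, checking that controls have ampullary cumulus masses. Whenever an ampulla is unswollen or empty, tease open the entire oviduct in buffered saline and record how many oocytes you find and where. Flag damaged tubes.

Then make three groups: ampullary oocytes (roughly normal timing), oocytes further down (apparently early), and two completely searched, empty oviducts (no ovulation detected by collection). Keep surge status as a separate variable. Evidence on how often early ovulation happens is thin, so check your own frequency and confirm timing with an earlier collection.

Your frozen negatives remain unresolved. Section one ovary from each to look for fresh corpora lutea before sequencing its partner, or leave those mice out.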